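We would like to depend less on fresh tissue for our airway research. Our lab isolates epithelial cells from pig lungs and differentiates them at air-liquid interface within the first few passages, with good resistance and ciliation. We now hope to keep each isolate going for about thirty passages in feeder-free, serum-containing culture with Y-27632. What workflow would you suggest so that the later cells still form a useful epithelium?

Give each phase its own oxygen level. If you simply keep passaging in ambient air, the flasks will look fine, but the late cultures will nearly always fall apart during differentiation, whichever oxygen level you then choose.

1. Maintain every new isolate at 2% O₂ from the outset, with 5% CO₂ and balance nitrogen in a humidified 37 °C incubator. This step matters most.
2. Propagate on collagen I, feeding with 3:1 DMEM:F12 plus 10 µM Y-27632, 10% serum and standard cFAD supplements. Cryopreserve periodically.
3. Transfer 200,000 cells/cm² to inserts. After two to four days, when they are confluent, feed differentiation medium from underneath only.
4. Carry out differentiation at ambient oxygen, still with Y-27632, which helps keep the layer free of gaps.
5. Qualify each donor at the target passage over at least three weeks, with and without inhibitor. Monitor attachment and blank-subtracted resistance multiplied by area, then stain for cilia and mucins.

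Expect some loss of differentiation with age. The 2% setting has limited support, so treat it as a starting point.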